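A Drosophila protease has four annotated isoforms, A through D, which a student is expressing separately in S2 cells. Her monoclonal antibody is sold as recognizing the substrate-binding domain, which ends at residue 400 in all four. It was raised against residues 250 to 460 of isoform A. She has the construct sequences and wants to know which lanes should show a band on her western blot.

The immunized animal encountered residues 250 to 460, so the epitope can lie anywhere within them, including the 60 beyond the advertised domain. Splicing determines which isoforms inherit that site. Names cannot tell you, since differently named transcripts can encode identical proteins or partly shared tails.

It follows that she should translate all four, merge duplicates, and align each against the entire fragment. Complete matches should give bands, while partial matches need testing. Sequence common to detected isoforms, minus sequence in expressed but undetected ones, gives the probable epitope region.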